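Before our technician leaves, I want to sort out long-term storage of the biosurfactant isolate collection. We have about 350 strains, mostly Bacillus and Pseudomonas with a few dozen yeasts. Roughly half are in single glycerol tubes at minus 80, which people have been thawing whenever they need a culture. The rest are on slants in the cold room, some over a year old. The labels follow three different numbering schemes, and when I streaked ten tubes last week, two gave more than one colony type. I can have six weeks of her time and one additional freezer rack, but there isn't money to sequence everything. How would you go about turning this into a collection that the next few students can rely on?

I'd spend her time building a purified, two-copy frozen collection with one numbering scheme. Stop the thawing today, since scraping the frozen surface is all anyone needs.

- In week one, inventory everything and assign permanent numbers. Record every old label, source, phenotype and box position in one spreadsheet, along with whatever only she knows. Check space, as 700 vials need nine 81-place boxes.
- In weeks two to five, process about 90 strains weekly, starting with irreplaceable strains and the oldest slants. Streak to single colonies twice, photograph plates and run a drop-collapse test. For mixed cultures, test each type and keep producers under separate numbers, remembering that Bacillus and Pseudomonas both throw colony variants.
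- As each batch passes, freeze fresh cultures in 15 to 20% final glycerol, which suits the yeasts too. Make a master and a working cryovial with printed freezer labels, ideally storing masters in another freezer.
- In week six, revive all key strains and a random tenth of the rest, catch up on stragglers and have a student test her one-page instructions.

For apparently dead slants, add broth and incubate for several days before plating. Keep originals until their replacements have regrown.

Sequence only strains headed for projects or papers, using 16S for bacteria and ITS for yeasts. If time runs short, freeze low-priority strains as they are, marked unpurified. Name one person to control the masters after she leaves.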